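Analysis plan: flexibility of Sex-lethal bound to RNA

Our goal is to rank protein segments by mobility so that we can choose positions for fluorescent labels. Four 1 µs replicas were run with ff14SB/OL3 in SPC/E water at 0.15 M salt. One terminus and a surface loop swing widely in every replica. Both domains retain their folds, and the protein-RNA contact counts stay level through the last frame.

A hasty report might dismiss the swinging loop and terminus as simulation damage, discarding the very mobility we want to measure. That suspicion is warranted when polarizable O3P water is combined with ff19SB/OL3, which can disorganize a bound protein from its loops, ends and metal sites within hundreds of nanoseconds. Late loss of interface or RNA tertiary contacts in OPC would also call for a comparison in another water.

Our trajectories, however, use ff14SB/OL3 in fixed-charge SPC/E, the setup we would choose for that comparison, and their folds and contacts persist. We will therefore perform the ordinary fluctuation analysis.

After discarding equilibration, we will align each domain on its own core backbone. For every alpha carbon, we will calculate RMSF as the square root of the mean squared displacement from its average position. We will rank segments by their mean across replicas and report the spread. Label positions will be chosen among exposed residues away from the RNA. As with any simulation, the ranking remains a prediction until it is tested in solution.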